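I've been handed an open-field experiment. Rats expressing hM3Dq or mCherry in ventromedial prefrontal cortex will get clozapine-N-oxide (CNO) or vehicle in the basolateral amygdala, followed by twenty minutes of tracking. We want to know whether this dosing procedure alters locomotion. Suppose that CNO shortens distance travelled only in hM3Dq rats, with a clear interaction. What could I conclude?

A cell-body activator is being used on terminals, and a receptor's effect can change with its location. Here hM3Dq can reduce evoked transmission by about a third in slices, for unknown reasons. Labs' results are mixed, so anyone claiming pathway activation must check the direction by recording.

But that can mislead me only if my conclusion depends on which way transmission moves. My question concerns the procedure, and the rats would have travelled less whether release rose or fell.

I'll run the four groups as planned, estimate the receptor-by-drug interaction, and, given that result, report that amygdala CNO reduces locomotion in an hM3Dq-dependent manner.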